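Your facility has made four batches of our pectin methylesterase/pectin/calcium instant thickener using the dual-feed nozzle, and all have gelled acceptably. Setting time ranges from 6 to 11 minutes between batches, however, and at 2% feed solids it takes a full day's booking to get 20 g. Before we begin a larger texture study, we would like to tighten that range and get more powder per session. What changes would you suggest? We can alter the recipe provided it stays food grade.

We suggest raising the pectin concentration and dosing the enzyme by measured activity, then blending the runs into one lot for your study.

1. Try a lower-viscosity, high-methoxyl pectin at 4 to 5%, fed at 45 to 50 °C and about pH 4. Water removal limits output, so this could give 40 to 50 g per session. Check gel strength first, as shorter chains give weaker gels. If it suffers, use your current grade warmed at 3%.
2. Assay the enzyme before each run and keep its feed cool, since varying active dose is the likeliest cause of the spread. Add about 5% trehalose to that feed for protection, and we would hold the outlet near 70 °C.
3. Use one pectin lot, because esterification affects setting time. Keep calcium in the enzyme feed, and we would log both feeds by weight to catch ratio drift.
4. Hydrate the pectin the day before, so the booking is spent spraying.

Before rebooking, retest all four batches together with identical water, temperature and stirring. If the spread disappears, the test was responsible. Otherwise, compare enzyme activity, then calcium and pH.

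If you need hundreds of grams and can accept separate particles, we could dry just the enzyme for blending with commercial pectin, calcium lactate and sugar to prevent lumps. You could then adjust setting time by blend ratio.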